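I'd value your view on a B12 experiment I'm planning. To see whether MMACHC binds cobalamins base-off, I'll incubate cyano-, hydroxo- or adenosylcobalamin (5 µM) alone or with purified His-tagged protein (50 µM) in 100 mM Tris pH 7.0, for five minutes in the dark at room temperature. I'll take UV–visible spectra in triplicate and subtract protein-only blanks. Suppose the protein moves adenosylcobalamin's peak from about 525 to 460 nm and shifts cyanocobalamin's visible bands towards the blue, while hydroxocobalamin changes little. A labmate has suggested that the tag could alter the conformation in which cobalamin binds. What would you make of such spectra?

A cobalamin's visible spectrum reports on the ligands above and below its cobalt. When the dimethylbenzimidazole base leaves the lower position and no other nitrogen replaces it, the bands move towards the blue. For adenosylcobalamin, the change from about 525 to 460 nm is the classic signature. Free adenosylcobalamin needs acid to do that, so at pH 7, with protein absorbance subtracted, it points to binding.

Could the tag be responsible? The obvious way for it to interfere is by offering a histidine to the cobalt. But histidine in the lower position gives a spectrum much like the base-on form, so it would hide your shift and could not create it. Producing the base-off form takes a pocket that holds the displaced base away from the cobalt, which a short, flexible tag is very unlikely to supply. I wouldn't remake the protein over this.

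I would conclude that MMACHC binds adenosylcobalamin base-off, with no histidine taking the base's place, and that cyanocobalamin's blue shift supports base-off binding too. If the 525 nm band has largely gone, most of the adenosylcobalamin is in that state, as is reasonable with tenfold excess protein.

Hydroxocobalamin's small change gives no evidence of a switch, though it doesn't establish a lack of binding. Its cobalt holds the base much more tightly, so it may well bind while staying base-on. Your positive result is for the adenosyl and cyano forms.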